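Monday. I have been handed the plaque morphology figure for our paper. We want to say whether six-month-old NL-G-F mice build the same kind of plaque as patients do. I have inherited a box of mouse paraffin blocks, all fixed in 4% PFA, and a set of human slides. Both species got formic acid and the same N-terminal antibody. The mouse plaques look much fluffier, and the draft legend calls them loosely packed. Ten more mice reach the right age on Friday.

I can't keep that legend yet. Matching protocols feels fair, but it doesn't guarantee matching preservation. Human plaques stand up to this treatment, while knock-in mouse plaques can look diffuse after PFA and formic acid. Perhaps they form too fast to be fixed firmly, though that is unproven. In Davidson's or Bouin's they come out solid, so Friday's choice of fixative matters more than anything I do at the microscope.

I'll use Davidson's, which works in this line and spares me picric acid, an explosive when dry. For 900 mL I need 200 mL of 37% formaldehyde, 300 mL of 95% ethanol, 100 mL of glacial acetic acid and 300 mL of water.

I'll perfuse with PBS and drop each brain in at once, allowing twenty times its volume and one day at room temperature. Three mice will each give one hemisphere to PFA, so that I can see the fixative's effect within an animal. Anyone wanting RNA needs separate tissue, because the acid will damage it.

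The processor gets an hour per station: 70%, 80% and 90% ethanol, three absolute ethanols, then three xylenes. After embedding I'll cut 6 µm sections, dewax them and give them four minutes in 98% formic acid.

Could I rescue the old blocks with citrate autoclaving? No, it would barely reveal Aβ42, and Aβ38 would still be hazy.

Besides the N-terminal stain, I need Aβ38 and Aβ42 together, since Aṇβ42 alone could look fine either way. Neighbouring sections will skip formic acid and get thioflavin S for cores.

The evidence is only qualitative, so I don't know how big a change to expect. I'll lock the imaging settings and compare edges and Aβ38 across the pairs. Whatever changes with fixative stays out of our species claim. If we show the inherited blocks, their legend will say that the diffuseness may be artefactual.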